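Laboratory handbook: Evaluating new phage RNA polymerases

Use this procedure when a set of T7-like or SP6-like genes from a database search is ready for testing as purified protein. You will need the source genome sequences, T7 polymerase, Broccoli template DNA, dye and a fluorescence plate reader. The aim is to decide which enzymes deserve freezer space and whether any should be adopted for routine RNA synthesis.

1. Supply a promoter that each enzyme recognises, starting from the consensus of its genome's promoter-like motifs and a few variants. This can matter as much as pH.

2. Always prepare both pH 6.5 and pH 7.5 reactions, unless the intended process fixes the pH. Some of these enzymes give roughly two to six times the aptamer signal at 6.5, which a standard screen misses. At 7, most of that benefit is already lost.

3. Use a buffer that holds each value, because Tris has little capacity below 7.

4. Transcribe 240-nucleotide Broccoli for 4 hours at 37 °C with 10 µM DFHBI-1T, including T7 for reference. Shortlist on each candidate's higher reading so that an acidic peak gets counted.

5. Before production, transcribe the intended template at both measured pH values in one buffer, and compare equal volumes on a denaturing gel. Bright aptamer signals can accompany long transcripts that are mostly not intact.

6. For long RNA, retain T7 until a candidate matches its full-length yield, since even at 6.5 the acid-favouring enzymes trail it on mRNA-length templates.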